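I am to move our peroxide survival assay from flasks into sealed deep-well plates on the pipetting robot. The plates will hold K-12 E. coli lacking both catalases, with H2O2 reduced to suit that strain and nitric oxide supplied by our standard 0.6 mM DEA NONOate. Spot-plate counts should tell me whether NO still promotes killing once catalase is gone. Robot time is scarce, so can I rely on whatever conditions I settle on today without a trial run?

I need less donor too. In aerated LB at pH 8 with 0.5 mM H2O2, 0.06 mM donor increases killing of this mutant and 0.6 mM doesn't, so our standard dose would hide a second pathway. I can rely on that, and on the comparison: zero, 0.06 and 0.6 mM donor, each with and without peroxide, looking for survival below the product of the single-agent fractions beyond replicate scatter.

I can't assume the exact doses transfer, because sealing changes gas loss and therefore NO exposure. My first plate will be a survival titration.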